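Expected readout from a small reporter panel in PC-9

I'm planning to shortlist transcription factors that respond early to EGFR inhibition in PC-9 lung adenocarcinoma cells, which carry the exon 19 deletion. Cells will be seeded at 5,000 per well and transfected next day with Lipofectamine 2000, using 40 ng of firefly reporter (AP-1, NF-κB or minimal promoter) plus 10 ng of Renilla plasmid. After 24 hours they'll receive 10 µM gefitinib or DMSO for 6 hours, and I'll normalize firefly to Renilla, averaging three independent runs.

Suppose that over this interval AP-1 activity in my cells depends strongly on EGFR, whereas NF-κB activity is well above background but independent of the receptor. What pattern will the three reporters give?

Each firefly signal reflects recent transcription from its promoter, while Renilla corrects for transfection efficiency and cell number. Gefitinib at 10 µM will rapidly shut down the mutant EGFR and downstream ERK signalling in PC-9 cells. Luciferase made before treatment could mask a decline, but its half-life is roughly three to four hours, so six hours allows a clear, though incomplete, fall. Most gefitinib-induced death comes later.

Relative to DMSO, normalized AP-1 activity will therefore drop, perhaps to roughly half. NF-κB will stay well above background and about unchanged, and the minimal promoter will remain low and flat. AP-1 is the one that makes your shortlist.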